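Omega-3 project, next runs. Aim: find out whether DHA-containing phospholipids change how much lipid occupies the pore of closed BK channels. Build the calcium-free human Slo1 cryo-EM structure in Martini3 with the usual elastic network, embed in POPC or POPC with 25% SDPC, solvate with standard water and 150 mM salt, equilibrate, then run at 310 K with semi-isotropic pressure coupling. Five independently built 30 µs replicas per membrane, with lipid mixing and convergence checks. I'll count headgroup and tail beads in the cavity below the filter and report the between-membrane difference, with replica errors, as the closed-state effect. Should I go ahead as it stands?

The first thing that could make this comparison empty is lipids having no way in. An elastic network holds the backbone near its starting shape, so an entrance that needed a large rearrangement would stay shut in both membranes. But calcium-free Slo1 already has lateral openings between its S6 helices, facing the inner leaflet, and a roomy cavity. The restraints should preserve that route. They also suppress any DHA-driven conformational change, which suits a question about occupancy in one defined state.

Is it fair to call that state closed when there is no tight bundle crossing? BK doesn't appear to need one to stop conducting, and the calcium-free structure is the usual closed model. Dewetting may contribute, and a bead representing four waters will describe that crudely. Would that error cancel between membranes? It needn't, because lipid competes with water for the cavity, and a preference seen in a wet pore could vanish in a dry one. Every replica would share the bias.

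Its direction is known only from computational experiments, and that evidence is limited. The atomistic pore usually dries and admits tails, whereas the networked Martini3 pore tends to stay wet and hold little lipid. Drying it can erase a composition difference, although that is untested for DHA.

As written, my runs risk describing an intermediate state. I'll run both membranes with and without a repulsive restraint that keeps only water out of the cavity, and count water beads to confirm each state. I'll report both differences, provisionally taking the dry one as the closed-state effect.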